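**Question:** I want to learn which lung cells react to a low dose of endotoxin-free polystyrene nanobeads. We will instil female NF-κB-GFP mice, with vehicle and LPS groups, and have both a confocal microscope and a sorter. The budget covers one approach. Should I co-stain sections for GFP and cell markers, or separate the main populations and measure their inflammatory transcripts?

**Best answer:** Notice how much harsher your positive control is than your treatment. Every assay has a floor, and a control far above it cannot tell you whether a modest response will clear it.

Microbiologists meet this when screening soil bacteria for compounds that restore penicillin's action. At the customary penicillin dose, strong producers stop a resistant lawn from growing, while weak ones can seem to make nothing, probably because enough resistance survives partial inhibition.

LPS is your strong producer, and the beads may be a weak one, so staining could make you dismiss cells that do respond. With carbon nanoparticles, GFP can be undetectable throughout an inflamed lung, probably because the stain is too insensitive. For polystyrene that is only a suspicion, but it would leave blank sections uninterpretable.

Take the transcript route. Locate the peak with whole-lung qPCR, then purify type II epithelial cells and lavage macrophages from at least four independent preparations per group. Measure Cxcl1, Cxcl2, Cxcl5, Tnf, Nfkbia and Nfkbiz against the same population from vehicle mice. Count a population as responding when several genes rise reproducibly, whether or not it ever shows GFP.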